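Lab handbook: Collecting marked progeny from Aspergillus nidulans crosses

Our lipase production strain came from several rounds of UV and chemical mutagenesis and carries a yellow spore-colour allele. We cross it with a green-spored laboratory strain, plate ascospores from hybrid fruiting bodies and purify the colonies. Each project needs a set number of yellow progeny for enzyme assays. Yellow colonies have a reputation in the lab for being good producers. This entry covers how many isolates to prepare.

1. Treat 1:1 segregation as unverified. Mutagenized strains often carry rearrangements and harmful mutations that kill some spores, making linked alleles scarce. Random picking cannot recover dead spores.
2. Score 50–100 unselected viable progeny from these parents to estimate the yellow fraction, p. Do not substitute counts from good producers, because an allele can be enriched among them yet uncommon overall.
3. For k yellow progeny, expect to score k/p isolates, and add a margin for chance. If p is one quarter, doubling your target supplies only half of what you need.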